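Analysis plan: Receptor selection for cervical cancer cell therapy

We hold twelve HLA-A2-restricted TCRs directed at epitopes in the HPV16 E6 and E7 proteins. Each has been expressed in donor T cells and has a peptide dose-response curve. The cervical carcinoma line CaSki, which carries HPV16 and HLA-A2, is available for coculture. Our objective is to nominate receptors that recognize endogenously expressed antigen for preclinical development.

No receptor will be excluded merely for missing CaSki. Limited antigen combined with modest avidity, or the line's background, could silence an entire epitope group.

The initial panel will therefore also include CaSki overexpressing the full-length, epitope-matched antigen, an unrelated HLA-A2-positive transfectant, and matched antigen-negative controls wherever viable. Endpoints will be IFN-γ and viability across ratios of 1:1 to 1:50 TCR-positive effectors to targets.

Each target-epitope pair will count as evaluable only when at least one TCR against that epitope responds antigen-specifically. Responses to pulsed peptide or other epitopes will not qualify. Exclusion will require failure on an evaluable pair or reactivity without antigen. Groups lacking any evaluable target will be retested with more antigen and another background.

Remaining receptors will be ranked within epitopes by function, including activity in purified, transduced CD4 cells, and confirmed on unmodified tumor cells.

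The rationale is extrapolated from limited HBV evidence. We will investigate discordant targets by grading expression within one background and comparing backgrounds at matched antigen and HLA levels.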